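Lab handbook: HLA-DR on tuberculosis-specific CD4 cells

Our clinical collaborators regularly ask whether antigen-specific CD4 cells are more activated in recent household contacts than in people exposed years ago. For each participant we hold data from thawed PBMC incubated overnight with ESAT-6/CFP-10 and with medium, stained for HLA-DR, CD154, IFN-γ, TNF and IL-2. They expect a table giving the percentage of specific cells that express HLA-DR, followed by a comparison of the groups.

1. Inspect each marker in the medium wells. Overnight CD154 background can be high enough to make many unsensitised people appear positive even after subtraction.
2. Define the parent population as CD4 cells producing IFN-γ, TNF or IL-2, and record CD154-only cells elsewhere. This choice matters most, because a CD154 gate may largely measure HLA-DR on unrelated cells.
3. Test antigen against medium using positive and total counts in MIMOSA, or use one-sided Fisher's exact tests with Benjamini–Hochberg correction. Percentages hide counting error.
4. Accept participants with a false discovery rate of at most 0.01 and an antigen frequency at least threefold that in medium. Significance alone admits small rises on high backgrounds.
5. Compare HLA-DR only among these responders, because phenotype percentages have no background correction. State exclusions by group, since weak recent responses can be lost.
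6. Confirm that the readout distinguishes local donors with positive and negative interferon-gamma release assays, and assess CD154 alongside it. Evidence against CD154 is limited and inconsistent across laboratories.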